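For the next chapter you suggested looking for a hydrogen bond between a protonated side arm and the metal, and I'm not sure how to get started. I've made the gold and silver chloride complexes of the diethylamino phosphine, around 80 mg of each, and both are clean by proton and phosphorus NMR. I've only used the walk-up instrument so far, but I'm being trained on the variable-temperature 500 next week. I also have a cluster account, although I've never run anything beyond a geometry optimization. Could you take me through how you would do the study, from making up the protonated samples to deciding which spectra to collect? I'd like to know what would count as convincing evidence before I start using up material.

Start with gold, because silver readily loses AgCl in acid. Your main challenge is distinguishing an NH contact with the metal from one with chloride or the counterion.

1. Dissolve 5 to 8 mg in 0.55 mL of dry CD₂Cl₂ and record neutral proton and phosphorus spectra, including at the temperatures you will use later.
2. Cool the gold sample to −78 °C and add one equivalent of triflimide from a fresh, roughly 0.2 M stock, ideally prepared in a glovebox. Its anion competes only weakly for the NH.
3. Collect proton and phosphorus spectra at −70 °C, then warm in 20 degree steps. Look out to 16 ppm. NH coupling to the ethyl CH₂ protons in COSY confirms nitrogen protonation, whereas a proton doublet split by about 500 Hz means protonated phosphorus.
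4. Where the NH is sharpest, collect NOESY or ROESY for the arm's conformation and a proton-nitrogen HSQC without decoupling for the NH coupling constant.
5. Compare with a similar ammonium salt lacking the metal, and dilute fivefold. An intramolecular contact should be nearly independent of concentration. Compare NH stretches by IR too.
6. Grow crystals of the gold salt from about 20 mg by layering cold dichloromethane with pentane.
7. Optimize conformers with NH pointing toward the metal, toward chloride and away from both. PBE0-D3(BJ)/def2-TZVP with the metal core potential and continuum solvent is reasonable. Add frequency calculations, then NBO analysis.
8. Try silver last, on 5 mg, cold and dark, with one equivalent of 4 M HCl in dioxane (0.25 µL per µmol). Triflimide risks precipitating AgCl, whereas chloride can keep silver bound, probably as an ammonium/P–AgCl₂⁻ zwitterion. Model that species too, since either chloride could accept the NH. Start at −70 °C and warm toward −50 °C if phosphorus is broad, looking for a silver doublet that survives proton decoupling. It may decompose above that, so establish your ligand's limit. A more basic amine may also tolerate TFA. Resolved silver coupling to the NH would be strong evidence, although its absence proves little.

I would be convinced by a structure with the hydrogen about 2.1 to 2.5 Å from the metal, an angle at hydrogen above roughly 150° and no better acceptor nearby, together with a lowered NH stretch that your calculations reproduce. A downfield NH or a calculated bond critical point alone is insufficient. Practice on a neutral sample during training.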